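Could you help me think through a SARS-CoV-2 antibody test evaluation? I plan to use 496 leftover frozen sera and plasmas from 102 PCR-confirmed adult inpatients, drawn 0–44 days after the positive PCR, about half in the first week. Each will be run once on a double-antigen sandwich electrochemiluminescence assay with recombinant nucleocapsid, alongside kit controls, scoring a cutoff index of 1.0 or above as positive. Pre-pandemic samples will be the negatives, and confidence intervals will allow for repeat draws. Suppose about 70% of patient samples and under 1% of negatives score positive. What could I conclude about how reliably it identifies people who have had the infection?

Let's follow the antibody from the patient to your percentage. It first has to be made, and anti-nucleocapsid antibody usually becomes detectable one to two weeks after symptoms start. Once it is in the tube, little is lost: it survives freezing well, stays in both serum and plasma, and gives a signal if it can bridge the two labelled antigens. The main loss is therefore at the source, where many patients will not yet have made enough when their blood is drawn.

That matters because half your samples come from the first week after PCR. As a rough illustration, 45% positivity in that half and 95% in the rest gives exactly 70%. The same assay would score about 95% if you had collected only the later draws. Allowing for repeat draws corrects the confidence interval, but leaves this dependence on timing untouched. For 70% to describe past infection, late samples would have to fail as often as early ones, which is very unlikely.

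There is also the question of who never reaches your freezer. Inpatients tend to make stronger responses than people with mild or silent infections, and the later leftovers favour those who stayed longest. This probably flatters late sensitivity somewhat, and nothing here measures persistence beyond 44 days.

You could conclude that specificity exceeds 99%, provided the negative panel is large enough, but you could not conclude that the test misses 30% of people who have had the infection. That figure mostly reflects your sampling schedule. Report sensitivity separately for days 0–6, 7–13 and 14 onward, with patient numbers and, where available, time since symptom onset. I would expect the last group to reach roughly 95% or more, and that is the relevant estimate for recently hospitalised adults. Extending it to the community needs convalescent samples from milder cases.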